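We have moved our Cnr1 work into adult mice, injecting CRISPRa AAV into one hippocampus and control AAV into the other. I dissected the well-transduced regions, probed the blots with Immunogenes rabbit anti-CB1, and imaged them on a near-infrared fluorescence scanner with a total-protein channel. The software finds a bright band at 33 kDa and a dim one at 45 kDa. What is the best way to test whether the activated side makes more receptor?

Make the dim band your primary measurement. Within the scanner's linear range, normalize each band separately to total protein, then calculate activated over control for each mouse. Present both bands.

Expect 45 kDa to nearly double in tissue, compared with two- to fivefold in culture, while 33 kDa hardly changes. Measuring the bright band or pooling both could therefore mask successful activation. A band's disappearance in knockouts does not promise that it follows increased transcription.

Experience elsewhere is mixed, so cross-check your lysates with a different CB1 antibody.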